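When things that respond differently are added together, a large response can come out looking like nothing. Stimulate the cerebellum with alternating current, and many neurons downstream fire at two opposite points in each wave. The standard score treats those as arrows pointing in opposite directions, so a tightly driven cell seems indifferent.

Or take the enzyme Akt, which binds a tiny share of certain protein complexes. Collect all those complexes and their composition seems constant. Collect just the ones attached to Akt and you see a marked change. Both totals conceal what their parts are doing.

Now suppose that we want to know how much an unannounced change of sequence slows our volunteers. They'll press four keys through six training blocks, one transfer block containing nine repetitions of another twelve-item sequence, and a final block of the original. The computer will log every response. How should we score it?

Ask yourselves whether all nine repetitions measure the same thing. They probably don't, because eye movements suggest that people start revising their predictions within two or three. The early trials are our Akt-bound complexes, outnumbered by the rest. And any slowing while people readjust to the original gets subtracted as baseline, working against our signal rather as the second firing peak does. A whole-block score would probably make the disruption look too mild.

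Our components are separated in time, so we need only keep them in order. Plot median correct reaction time for each repetition. Take the first two transfer repetitions, a provisional window fixed beforehand, minus the end of training. That's initial cost. Early minus late transfer, corrected for the same drift during training, is adaptation. Then give the return block its own recovery score.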